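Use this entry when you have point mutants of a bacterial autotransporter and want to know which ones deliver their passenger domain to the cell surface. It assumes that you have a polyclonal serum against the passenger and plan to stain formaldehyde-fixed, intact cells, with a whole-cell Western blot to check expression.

Staining requires both export and accessible epitopes. In Shigella flexneri, changing either of IcsA's paired cysteines to serine eliminates staining of fixed, intact cells by at least one polyclonal serum, yet the passenger is exported and the serum finds normal amounts on blots. Other proteins may or may not do this, so check yours as follows.

1. **Record dark mutants as undecided.** This matters most, because a premature call starts a search for a defect that may not exist.
2. **Suspend intact mutant and wild-type cells at 10^9/mL in PBS.** Match their backgrounds, since background can change the result. The IcsA mutants do stain in a ΔipaD strain.
3. **Incubate each at 37°C with and without 20 µg/mL proteinase K.** The enzyme attacks exposed passenger without needing the serum's epitopes. Untreated cells show the starting amount.
4. **Add an equal volume of SDS sample buffer and heat at once to 100°C for 15 minutes.** Any delay lets the enzyme digest proteins released by lysis.
5. **Blot for the passenger and a protease-sensitive periplasmic protein.** Tune digestion so that wild-type passenger disappears and the periplasmic protein survives in both strains. Otherwise, leaky cells could mimic export.
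6. **If the mutant resists, repeat with permeabilized cells.** This separates a sheltered passenger from one that is simply hard to digest.
7. **Confirm by shedding or tagging.** For a normally shed passenger, filter and precipitate the supernatant and blot it beside wild type, which requires no cloning. Alternatively, insert triple FLAG near the passenger's C terminus (after residue 737 in IcsA) to supply an independent epitope. Co-stain fixed, unpermeabilized cells with anti-FLAG and serum, each at 1:100.
8. **Make the call.** Enter "defective" only when digestion requires permeabilization and neither confirmation shows export. Enter "exported" when the passenger is digested on intact cells and is either shed or visible through its tag.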